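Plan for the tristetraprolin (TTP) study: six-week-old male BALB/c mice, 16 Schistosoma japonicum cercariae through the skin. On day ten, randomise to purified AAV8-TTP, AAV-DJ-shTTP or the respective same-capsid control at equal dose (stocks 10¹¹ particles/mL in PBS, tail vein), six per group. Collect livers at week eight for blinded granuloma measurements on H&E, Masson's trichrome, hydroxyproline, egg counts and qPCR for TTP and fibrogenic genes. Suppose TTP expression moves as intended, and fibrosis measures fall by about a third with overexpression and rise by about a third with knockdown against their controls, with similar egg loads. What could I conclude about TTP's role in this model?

Let's start with what tail-vein AAV delivery relies on. It works best in healthy mouse liver, where open sinusoidal pores give access to hepatocytes and slow cell turnover preserves the episomal vector. A scarred, regenerating liver could fail on both counts. But we inject on day ten, and S. japonicum only begins laying eggs at around three and a half to four weeks. Our vector therefore meets a nearly normal liver and has time to express. Later injury could dilute it, but the week-eight qPCR indicates that the manipulation lasted.

Could the vector itself change the inflammation around eggs? Assuming 100 to 200 μl, we give roughly 1 to 2 × 10¹⁰ particles, a modest dose of purified AAV. More decisively, each arm has its own control with the same capsid and dose, so capsid effects are shared within each comparison. Hairpin toxicity or off-target silencing could affect the knockdown arm, but would not explain protection by overexpression. We would need two separate artefacts, pointing in opposite directions and each tracking TTP, which is much less likely than a TTP effect.

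Then we ask which cells we changed. These vectors mainly reach hepatocytes, whereas stellate cells make most of the collagen and immune cells build the granuloma. Whole-liver qPCR cannot separate them. That limits our account of the mechanism, but hepatocytes can influence both through secreted signals, so it does not undermine the fibrosis result.

We could conclude that hepatic TTP restrains egg-induced fibrosis in these male BALB/c mice at eight weeks. Raising it reduces fibrosis by about a third, and lowering it worsens fibrosis by about as much, each against its own control. Similar egg loads point to a changed host response to the eggs. The responsible cell type, the direct mRNA targets and whether TTP can reverse established fibrosis would need further experiments.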